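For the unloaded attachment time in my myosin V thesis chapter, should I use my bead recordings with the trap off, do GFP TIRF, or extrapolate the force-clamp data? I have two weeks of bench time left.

Do GFP TIRF, assuming you have a working GFP construct with the same motor and lever arm. It gives the most defensible unloaded value and fits comfortably into two weeks.

The trap-off beads are useful supporting data, but a bead diffuses away so slowly that a detached motor can rebind unnoticed, inflating the attachment time. Extrapolating the force clamp is the weakest option because myosin V's rate-limiting step and detachment pathway change with load, so the intercept depends on your model.

I'd spend three days getting the assay running, four collecting data, and keep the rest for analysis and repeats.

- Match the trap's buffer, ATP, temperature and actin preparation, and include a few micromolar free calmodulin and an oxygen scavenger.
- Start with 0.1 to 1 nM motor on biotinylated phalloidin actin on a well-blocked surface, using 100 to 200 ms frames. Expect runs of a few seconds at saturating ATP.
- Collect about 300 runs over at least three days, checking that spots have the brightness of single dimers.
- Measure the bleaching loss rate on motors bound to actin without ATP, under identical illumination, and subtract it from the observed disappearance rate. Confirm that the corrected result holds at half the laser power.
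- Fit the durations by maximum likelihood, allowing for your shortest detectable event and censoring runs that reach filament ends. Decide beforehand how to treat pauses, using the same rule as for the trap data.

In the chapter, plot the TIRF value as a separately marked zero-load point and show the bead value and extrapolation beside it. Agreement strengthens all three, while a longer bead time would be consistent with rebinding or occasional multiple motors.

If you have no GFP protein ready, or no clean runs by the end of week one, use the bead recordings. Report that value as a likely upper bound, and spend the remaining days showing that it doesn't change with further motor dilution.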